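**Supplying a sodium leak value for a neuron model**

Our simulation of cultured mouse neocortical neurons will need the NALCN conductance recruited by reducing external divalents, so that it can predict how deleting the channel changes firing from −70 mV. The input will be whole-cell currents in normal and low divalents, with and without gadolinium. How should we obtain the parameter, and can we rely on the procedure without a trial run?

1. Keep 1 µM TTX present, because voltage-gated sodium channels otherwise dominate the response.
2. Apply 50 ms steps between −100 and −50 mV, averaging the last 5 ms. The gadolinium-sensitive response reverses near −60 mV, so fitting only the resting current could make NALCN seem negligible.
3. Obtain D by subtracting the low-minus-normal difference in 10 µM gadolinium from that without it. This removes the unblocked response.
4. If D reverses well below zero or shows time-dependent outward current, use g = D(−100)/(−100 mV), since contamination appears minimal there. If it heads linearly toward zero at 0 mV, use D(−70)/(−70 mV).
5. Require a plateau in D/V and no inward decay at the most negative steps. Failing either leaves g unresolved.
6. Monitor seals and confirm by knockout, because seal leak can imitate NALCN.

The TTX, voltage series and subtraction can be adopted directly. Scaling needs checking in your cells, because it assumes pure, ohmic NALCN, and even a plateau doesn't prove constant conductance up to rest. Pilot steps 5 and 6, then simulate values both above and below g.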